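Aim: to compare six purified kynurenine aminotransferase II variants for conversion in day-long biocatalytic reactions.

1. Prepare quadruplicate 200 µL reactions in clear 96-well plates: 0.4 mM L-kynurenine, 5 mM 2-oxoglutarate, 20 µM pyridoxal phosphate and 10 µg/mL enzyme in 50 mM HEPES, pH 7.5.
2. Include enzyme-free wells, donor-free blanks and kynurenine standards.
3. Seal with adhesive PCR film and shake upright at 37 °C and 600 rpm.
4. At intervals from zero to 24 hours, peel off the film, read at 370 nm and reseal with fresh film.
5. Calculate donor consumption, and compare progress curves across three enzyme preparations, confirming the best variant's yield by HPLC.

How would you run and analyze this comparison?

The film is what I would examine first, because every fresh sheet offers new adhesive that could absorb a volatile reactant or shed an inhibitor. However, kynurenine, kynurenic acid and 2-oxoglutarate all carry charges at pH 7.5 and will not cross the headspace. With 200 µL shaken upright on a small orbit, the liquid should not touch the adhesive either.

Peeling also discards condensate, so the wells will lose some water. In a vertical light path, the rising concentration is largely offset by the falling depth, and absorbance still tracks the amount of kynurenine left. HPLC is more sensitive to that loss, but substrate and product concentrate together, preserving their ratio.

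Next I wonder what else changes at 370 nm. Kynurenic acid absorbs mainly at shorter wavelengths. Pyridoxal phosphate does contribute, and loses absorbance on becoming pyridoxamine phosphate, which donor-free blanks would not reproduce. Yet it is only one twentieth as concentrated as the donor, and excess 2-oxoglutarate keeps returning the enzyme to its aldehyde form. I would roughly estimate an error of a few percent at worst.

Could the cofactor or buffer consume the donor? Free pyridoxal phosphate can transaminate slowly, and it can promote photochemistry in HEPES, but brief readings deliver little light and the enzyme-free wells would reveal background loss. HPLC then checks that the missing donor became product. Shaking could inactivate some variants at the air interface, but durability is part of what a day-long comparison should measure. Reverse reaction is unlikely to matter because the product cyclizes essentially irreversibly.

I am fairly confident that none of these risks would distort the ranking, so I would go ahead as planned. I would convert blank-corrected readings using the standards, account for enzyme-free loss, and compare whole progress curves, since good variants may share an endpoint, before confirming the winner by HPLC.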